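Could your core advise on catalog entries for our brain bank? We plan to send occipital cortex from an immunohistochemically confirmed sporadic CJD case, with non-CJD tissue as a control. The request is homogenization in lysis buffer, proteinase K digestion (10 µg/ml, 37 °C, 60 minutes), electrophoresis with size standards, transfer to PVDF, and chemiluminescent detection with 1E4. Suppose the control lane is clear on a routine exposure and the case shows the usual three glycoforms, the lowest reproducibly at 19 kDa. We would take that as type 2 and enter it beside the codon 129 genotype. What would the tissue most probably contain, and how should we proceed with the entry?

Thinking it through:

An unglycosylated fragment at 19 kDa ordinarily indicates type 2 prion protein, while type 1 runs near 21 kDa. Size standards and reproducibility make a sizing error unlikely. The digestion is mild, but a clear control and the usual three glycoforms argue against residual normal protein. That establishes abnormal protein, but would a known type 1 case actually run at 21 kDa in this protocol? The size rule comes from stringent digestion, and nothing in the request checks it at 10 µg/ml with 1E4.

The answer is empirical and cannot be worked out from the cleavage sites. After digestion this mild, 1E4 can show a 19 kDa band in tissue containing only type 1. The expected 21 kDa band dominates only above about 25 µg/ml. Too few brains have been examined to put odds on this, so your tissue could contain type 1, type 2 or both.

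Beside the genotype, enter "type undetermined; 19 kDa band with 1E4 after proteinase K at 10 µg/ml, 37 °C, 60 minutes." Even a provisional type 2 could mislead those who request the tissue.

Amend the request to digest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C. Take type 1, type 2 and non-CJD references through the same series, and probe parallel blots with 1E4 and 3F4. Assign the type where the references read 21 kDa, 19 kDa and blank respectively, normally from 50 µg/ml upward. Enter type 2 if 19 kDa persists with both antibodies, and type 1 if 21 kDa replaces it.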